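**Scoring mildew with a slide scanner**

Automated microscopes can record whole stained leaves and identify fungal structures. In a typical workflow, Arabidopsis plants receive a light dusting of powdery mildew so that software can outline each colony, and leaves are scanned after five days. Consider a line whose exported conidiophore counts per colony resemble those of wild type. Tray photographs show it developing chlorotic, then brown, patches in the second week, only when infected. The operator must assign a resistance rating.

For such a line, change the inoculation and harvest before assigning a rating. The light dusting that helps the software can also postpone and weaken the host's necrotic response. Since mildew keeps growing while its host cells live, even a flawless day-five scan may miss substantial resistance.

Expose three-week-old mutant and control plants together to approximately 100 conidia/mm², measuring deposition on agar-coated coverslips. After seven days, stain and scan leaves from at least ten plants of each genotype. Turn off colony outlining, because the colonies now run together. Have the software sample five random 0.16 mm² tiles within each leaf, and calculate:

Conidiophores/mm² = mature conidiophores counted ÷ total tile area.

Disable any filter that rejects dead or fungus-free tiles, since excluding them inflates the estimate. Retain the original workflow as a test of early growth, and repeat the inoculation independently.

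The dose and day have not been validated widely. Accept a susceptible rating only if photographs show that lesions formed well before harvest, ideally by about three days.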